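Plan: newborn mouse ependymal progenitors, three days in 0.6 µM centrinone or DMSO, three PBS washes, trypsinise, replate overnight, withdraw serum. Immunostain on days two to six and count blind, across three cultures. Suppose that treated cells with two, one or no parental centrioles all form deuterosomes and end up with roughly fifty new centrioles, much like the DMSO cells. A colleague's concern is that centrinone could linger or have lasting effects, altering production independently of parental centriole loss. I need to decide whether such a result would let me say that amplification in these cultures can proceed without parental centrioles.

Could leftover drug produce this result? Centrinone is a reversible PLK4 inhibitor, and three washes, trypsinisation and a night in fresh medium should leave very little before differentiation even begins. Any that remained would be expected to reduce centriole production, so it could have explained a failure to amplify, but hardly a normal yield.

For a lasting effect to mislead me, it would have to substitute for the missing parental centrioles and happen to restore the usual number. The treated cells that kept one or two parental centrioles had the same exposure as those with none, and they match the DMSO cells. That gives no sign that drug history changes output, while the comparison within the treated cultures shows no cost of losing the parents.

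So yes, this result would let me say that cells in these cultures can form deuterosomes and amplify to roughly fifty centrioles without parental centrioles.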